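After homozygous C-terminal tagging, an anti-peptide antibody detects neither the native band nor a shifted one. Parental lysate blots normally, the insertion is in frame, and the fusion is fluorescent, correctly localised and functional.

Most likely the antibody recognises the extreme C-terminus, and tagging has destroyed its epitope. Antibodies against terminal peptides can need the free carboxyl group, which becomes a peptide bond in the fusion. Even a polyclonal may depend on so few epitopes that it loses all binding on a denaturing blot, with every native residue retained. Losing the native band is expected in a homozygous line, and your other results suggest the protein is fine.

Check the immunogen position, then blot parental and tagged lysates with an antibody against the fluorescent protein, including a known positive control.

1. A clear band at the fusion size, about 27 kDa above native for GFP, supports epitope loss. Check whether your design also removed terminal residues, and use the tag antibody or one against an N-terminal or internal region.
2. A weak or absent band suggests poor transfer or lower abundance, especially if the immunogen lies far from the tag. Load more and, for a large fusion, use a lower percentage gel and overnight wet transfer at 30 V in the cold.
3. A band at the size of the free tag suggests cleavage. Prepare fresh lysate with protease inhibitors and look for the target with an N-terminal antibody.

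If the blots remain unclear, enrich the fusion on anti-tag beads and confirm it by mass spectrometry. To compare tagged and parental expression, use an antibody that binds well away from the junction. Keep the anti-peptide antibody for detecting untagged protein, since its blank lane says nothing about how much fusion is present.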